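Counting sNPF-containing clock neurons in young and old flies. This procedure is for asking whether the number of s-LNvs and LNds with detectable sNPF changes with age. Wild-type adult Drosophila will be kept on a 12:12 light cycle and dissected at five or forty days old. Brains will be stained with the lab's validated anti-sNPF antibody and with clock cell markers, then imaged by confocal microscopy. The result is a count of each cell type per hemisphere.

1. Identify the clock neurons by their own markers before scoring sNPF. Use PDF with cell size and position for the s-LNvs, and Timeless with position for the LNds. This matters most because many other neurons contain sNPF, and a nearby cell could otherwise be counted by mistake.

2. Take the antibody signal as the readout. An extra validation is needed when sNPF-GAL4 stands in for the peptide, because at least one such line rarely labels these clock cells. This procedure detects the peptide directly in wild-type brains, so there is no driver to check and no reporter cross to make.

3. Collect both age groups at zeitgeber time 20, using the same sex. Timeless is abundant then, and a shared collection time keeps daily variation out of the age comparison. Shield the flies from light until fixation, since light triggers Timeless degradation.

4. Fix and stain the groups in parallel at the validated antibody dilutions. Use primary antibodies from different host species, and include a control without primary antibody to reveal background.

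5. Acquire stacks through both clusters with identical settings. Cover their full depth, because overlapping cell bodies are easily missed in a projection.

6. Code the files and apply one threshold for a positive cell. Record the number of clock cells found as well as the number containing sNPF, so that loss of peptide signal can be distinguished from failure to find a cell.

7. Use about four s-LNvs and two LNds per hemisphere as the reference for young flies. Those figures come from peptide maps, and peptide is what you are measuring.

8. Average the two hemispheres of each brain, since they belong to one animal. Compare the ages with the brain as the unit, and report the counts as sNPF-immunoreactive clock neurons.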